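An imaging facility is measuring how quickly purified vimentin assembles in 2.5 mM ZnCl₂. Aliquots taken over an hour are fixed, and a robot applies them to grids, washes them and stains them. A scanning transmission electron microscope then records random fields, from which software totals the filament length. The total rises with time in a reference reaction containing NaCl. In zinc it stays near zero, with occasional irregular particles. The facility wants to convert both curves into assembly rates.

A grid image records only material that has survived transfer, adsorption, blotting and washing. We can therefore write

observed amount ∝ assembled amount × fraction retained × fraction detected.

Two conditions are comparable only if the last two factors are similar. NaCl gives 10 nm filaments that show up well on grids. Zinc can give vastly larger bundles that scarcely appear, even when fixed. Poor retention is the likely, but untested, reason. A flat curve thus cannot be read as slow assembly, and extra fields cannot restore lost material.

To bring retention close to one, remove transfer and washing altogether. Detection is still possible because the bundles are visible with light. The procedure follows from this.

1. **Assemble where you will image.** On a glass slide, combine 5 µL of 10 µM vimentin (5 mM PIPES, pH 7.0, 0.1 mM DTT) with 5 µL of 5 mM ZnCl₂. Apply a coverslip and prevent drying.
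2. **Observe without washing.** After about 15 minutes at room temperature, scan broad areas by differential interference contrast. Include salt-free, protein-free and 150 mM NaCl slides. Single filaments are optically unresolved, so NaCl still needs electron microscopy.
3. **Estimate the assembled amount separately.** Sediment a parallel reaction for 30 minutes at 100,000 × g and compare both fractions on a gel. Abundant pelleted protein points to underreporting by the grids.
4. **Identify the protein.** React vimentin with a tenfold molar excess of FITC for 15 minutes, desalt, blend 1:4 with unlabelled protein, and repeat under a confocal microscope.
5. **Identify the metal.** Give an unlabelled drop 1 mM Zinquin acid before covering, exciting near 360 nm and recording 450–520 nm.
6. **Test reversal.** With 500 µM zinc, 30 minutes in 1 mM TPEN should disorder the fibres and weaken Zinquin emission.

This establishes whether bundles form. It does not itself give a rate or reveal their internal packing, and the glass may affect their shape.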